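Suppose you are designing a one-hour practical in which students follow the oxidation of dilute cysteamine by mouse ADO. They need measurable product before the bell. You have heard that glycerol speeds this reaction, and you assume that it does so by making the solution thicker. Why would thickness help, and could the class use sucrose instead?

Glycerol does help. At 55%, expect about seven times the rate with dilute cysteamine, and 2.5 times at saturation. But sucrose, PEG-200 and bovine serum albumin all slow the enzyme, so thickness alone cannot be the reason. We know that glycerol lets more of the ferrous enzyme bind cysteamine along with nitric oxide, a stand-in for oxygen. How it does so is less clear. Perhaps it guides cysteamine at the iron, or perhaps it steadies a receptive form of the protein. For your practical, skip the sucrose and give every bench the same final 55% (v/v) glycerol.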